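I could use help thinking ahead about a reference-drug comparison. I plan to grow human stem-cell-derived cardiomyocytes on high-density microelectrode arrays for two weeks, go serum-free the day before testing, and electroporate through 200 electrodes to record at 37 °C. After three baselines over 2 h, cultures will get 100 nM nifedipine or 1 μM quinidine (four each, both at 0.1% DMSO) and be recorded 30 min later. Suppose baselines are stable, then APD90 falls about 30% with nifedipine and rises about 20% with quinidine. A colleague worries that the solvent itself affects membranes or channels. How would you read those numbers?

Let's go through what touches these cells besides the drugs. DMSO at 0.1% is about 14 mM. It crosses membranes quickly, so its small osmotic effect should fade well before 30 minutes, and marked electrical effects generally need concentrations nearer 1%. We might allow roughly a few percent in APD90. Both groups also receive the same amount, so solvent cannot explain opposite responses 50 percentage points apart.

Electroporation admits ions as well as giving us electrical access, but accumulating injury should have shown across the three baselines. Those also cover the electrode surface and the overnight serum withdrawal, which usefully reduces protein binding of the drugs.

Dosing can briefly cool the bath, but 30 minutes allows rewarming. Light can degrade nifedipine and plastic can take up some drug, though both would weaken a response rather than create one.

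We should read these as real, expected drug effects: nifedipine shortens APD90 by about 30% through L-type calcium channel block, and quinidine lengthens it by about 20%, mainly through hERG block. A vehicle-only group would refine the sizes, and reporting beat rate would show how much is rate-related, but neither is likely to change that reading.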